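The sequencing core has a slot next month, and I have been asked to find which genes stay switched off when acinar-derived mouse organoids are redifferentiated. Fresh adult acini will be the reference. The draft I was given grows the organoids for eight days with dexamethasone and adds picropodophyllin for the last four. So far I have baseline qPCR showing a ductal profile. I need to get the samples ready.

That schedule could put enzyme genes on my list simply because the drugs are holding them down. Both compounds initiate redifferentiation but impede its later stage. I will move 0.2 µM picropodophyllin up to days 0–4 alongside 10 µM dexamethasone, replace the medium fully without either on days 4 and 6, and extract on day 8. Before submitting RNA, I will check that Amylase and Cpa1 rose after day 4 and exceed levels in wells kept on both drugs. Reduced ductal and proliferation markers cannot qualify a sample, because prolonged exposure reduces those as well.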